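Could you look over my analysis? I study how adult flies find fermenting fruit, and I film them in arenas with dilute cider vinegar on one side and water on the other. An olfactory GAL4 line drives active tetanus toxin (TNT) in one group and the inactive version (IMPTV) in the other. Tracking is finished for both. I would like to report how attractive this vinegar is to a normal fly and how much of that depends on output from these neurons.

A report based on those two groups could make the vinegar look less attractive than it is. IMPTV cannot cleave synaptobrevin, yet expressing it sometimes weakens behavior, leaving flies partway between normal and silenced.

Repeat the assay with flies that express neither toxin, made by crossing UAS-TNT to the driver's empty landing site. Use their dose-response curve to choose the dilution. Then run them alongside your two genotypes in matched backgrounds, adding driver-only flies to check for GAL4 effects.

Score each arena as (vinegar time − water time)/total time. Call the non-expressing, IMPTV and TNT means B, I and T, and obtain Tukey confidence intervals for all three differences.

Your figure for normal attraction is B. The total deficit is B − T, of which B − I occurs without cleavage and I − T reflects synaptic block, assuming comparable expression. Your driver may show little B − I gap, but only measuring it will tell you.

Until then, label your control score as attraction in IMPTV-expressing flies, and state that normal attraction is unmeasured and may be higher.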